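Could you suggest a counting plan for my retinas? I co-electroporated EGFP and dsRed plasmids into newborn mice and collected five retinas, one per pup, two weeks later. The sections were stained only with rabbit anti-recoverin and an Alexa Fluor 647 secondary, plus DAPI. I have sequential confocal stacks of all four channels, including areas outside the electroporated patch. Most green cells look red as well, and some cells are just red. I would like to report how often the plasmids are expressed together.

Count the double-positive cells directly and report the overlap as co-expression. Such overlap can mislead when dsRed is detected with an anti-RFP antibody, because some rabbit ones also bind EGFP. Your only primary is against recoverin, read in far-red, so both reporters are seen by their own fluorescence. That concern does not apply, and you have no need to restain.

1. Choose fields by a fixed rule, such as evenly spaced positions through each electroporated patch. Make the selection without viewing the merged image, so that yellow areas do not attract you.

2. Confirm that the stacks share the same acquisition settings, and do your usual check for saturation and channel separation.

3. Measure green and red background in the same retinal layers outside the patch. Set a threshold above background for each channel, and apply the same rule to every retina.

4. Outline cell bodies with help from DAPI. Work through individual optical planes, because photoreceptors are tightly packed and a projection can superimpose two neighbors.

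5. Score each cell in the green and red channels independently, then tally green-only, red-only and double-positive cells.

6. Divide the double-positive count by all green cells, and separately by all red cells. If you want figures for particular cell types, use recoverin together with layer position to subdivide the counts.

7. Calculate these fractions for each retina, and present the five values with their mean and spread. The animal is your unit of replication.

8. State in the methods that both reporters were detected by native fluorescence, and that very dim cells may fall below threshold.

High overlap is the ordinary outcome of delivering two plasmids together. A minority of single-color cells is consistent with unequal plasmid uptake and differences in detection.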